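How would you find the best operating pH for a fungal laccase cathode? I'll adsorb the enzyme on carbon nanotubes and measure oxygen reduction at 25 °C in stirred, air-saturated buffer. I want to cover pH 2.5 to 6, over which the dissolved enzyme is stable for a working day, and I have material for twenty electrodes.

Notice that you chose the range from the free enzyme, but will apply it to an adsorbed one. Some proteins are irreversibly inactivated on electrodes at a pH they otherwise tolerate, apparently by changing structure while still attached.

Whether nanotubes do this to laccase needs testing. If they do, an early acidic measurement would depress all later currents from that electrode and give you a false optimum.

Allow for each acid step being one-way. Collect the mild values first, and choose a reference pH where current is steady, perhaps 5. Descend in half units, spending a fresh electrode on each value and returning it to the reference afterwards. Divide its final background-subtracted current by its initial current, and compare with an electrode given the same swaps at constant pH. Retire any that fall short. Choose your optimum within the range that recovers, and establish that range again if you change the support.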